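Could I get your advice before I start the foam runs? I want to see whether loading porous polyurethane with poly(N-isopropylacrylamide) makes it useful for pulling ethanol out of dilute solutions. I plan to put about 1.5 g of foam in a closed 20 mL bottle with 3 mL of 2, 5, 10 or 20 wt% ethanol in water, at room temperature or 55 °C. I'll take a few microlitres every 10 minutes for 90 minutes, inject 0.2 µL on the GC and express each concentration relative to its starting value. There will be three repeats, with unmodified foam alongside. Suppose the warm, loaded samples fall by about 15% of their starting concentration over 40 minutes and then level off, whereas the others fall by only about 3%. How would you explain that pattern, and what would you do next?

Let's follow an ethanol molecule into the bottle. At room temperature it mostly meets hydrated polymer with little preference for it. As the bottle warms past about 32 °C, the chains collapse and offer a less polar environment. The molecule diffuses in, and a plateau at 40 minutes fits approaching equilibrium. At 20 wt%, ethanol lowers the transition to around room temperature, so we should check whether that cool sample is really swollen.

Could our molecule escape while we wait or sample? At 55 °C, the headspace holds roughly 1% of the ethanol, and warm unmodified foam shares any sampling losses, so evaporation cannot reasonably explain 15%.

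Could it just be diluted by water squeezed from collapsing polymer? We would need about 0.5 mL of extra water. Wet foam could supply that, but dried foam could not.

So, starting from dry foam, we would read this as temperature-triggered preferential ethanol uptake, roughly 6 to 60 mg per gram across your range. Next we would cool the sealed bottle to see whether the concentration rebounds, then repeat the cycle. Finally, we would drain the foam while warm, since cooling should release the ethanol, and measure how enriched the recovered liquid is.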